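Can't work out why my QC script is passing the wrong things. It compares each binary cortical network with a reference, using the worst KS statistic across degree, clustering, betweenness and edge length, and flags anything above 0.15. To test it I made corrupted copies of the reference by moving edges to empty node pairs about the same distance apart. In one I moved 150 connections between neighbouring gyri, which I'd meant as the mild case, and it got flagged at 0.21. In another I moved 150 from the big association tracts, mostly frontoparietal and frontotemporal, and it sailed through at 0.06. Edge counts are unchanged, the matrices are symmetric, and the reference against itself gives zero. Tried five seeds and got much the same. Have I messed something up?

Probably not. Your checks suggest the code works, and the trouble is what the score measures. KS compares distributions without knowing which regions are connected, and your corruption preserves edge length by design, so that leaves only degree, clustering and betweenness to notice anything.

Short connections between neighbouring gyri sit in many triangles. Moving them tends to lower clustering across lots of nodes, particularly as most nearby pairs within a cluster are already connected, and KS is sensitive to that broad shift. Long association connections usually sit in fewer triangles, and their replacements still act as shortcuts. Degree and betweenness can then change considerably at particular regions while the overall distributions barely move.

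To confirm, print the four KS values separately. I'd expect clustering to supply the 0.21. Then plot each node's degree and betweenness against its reference value, where the association case should show displaced frontal, parietal and temporal nodes. Also count the entries that differ in the upper triangle: 150 moves should give 300. Fewer would mean that you're refilling vacated pairs or moving edges twice.

Since the networks share a parcellation, I'd base the QC on edge identity. Calculate the fraction of reference edges missing and the fraction of observed edges absent from the reference, separately for short, medium and long connections. The split matters because overall Dice or Jaccard will score your two corruptions identically, as both move 150 edges. Add retention for lobe pairs you particularly care about, such as frontoparietal and frontotemporal, and keep KS as a secondary check for global problems.

Set the thresholds from scans you've inspected and trust, ideally including repeats, because long connections vary quite a bit even in good tractography. Three robust standard deviations from the median is a sensible starting point. Then rerun your corruptions on those good scans with 25, 50 and 150 moves, to see how much damage you can detect above normal variation.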